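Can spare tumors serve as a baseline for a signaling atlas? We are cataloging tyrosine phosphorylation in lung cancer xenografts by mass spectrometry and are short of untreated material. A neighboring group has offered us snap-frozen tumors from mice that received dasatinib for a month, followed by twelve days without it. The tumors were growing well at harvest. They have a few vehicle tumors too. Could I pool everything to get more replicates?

Best answer: That month of dosing matters. Although dasatinib leaves plasma quickly, Src family kinases, their substrates and other targets can stay underphosphorylated for one to three weeks after prolonged treatment, even in growing tumors. Pooling could drag your baseline down, and similar RNA profiles would not rule that out.

Build the atlas from vehicle tumors. Analyze the others separately, calculating log2(treated intensity / mean vehicle intensity) per site within each model. Evidence for persistence is limited and comes from breast xenografts, so use those ratios to check it in lung.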